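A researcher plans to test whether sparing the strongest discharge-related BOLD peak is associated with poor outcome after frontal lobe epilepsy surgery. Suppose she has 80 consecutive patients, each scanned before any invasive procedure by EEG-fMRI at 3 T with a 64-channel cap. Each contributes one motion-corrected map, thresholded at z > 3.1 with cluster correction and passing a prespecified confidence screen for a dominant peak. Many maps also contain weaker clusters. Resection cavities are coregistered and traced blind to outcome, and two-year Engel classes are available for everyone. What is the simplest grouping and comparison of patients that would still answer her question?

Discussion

The question names one exposure, sparing of the strongest peak, and one outcome. Each patient supplies a single map with a dominant peak, a traced cavity and a two-year Engel class, so each can be counted once. What needs settling is whether anything forces a more elaborate classification.

The weaker clusters are the first candidate. They may reflect propagation or additional epileptogenic tissue, but their removal is a separate question, and the confidence screen has already established which peak counts. Dividing 80 patients by secondary clusters would leave perhaps ten or twenty per subgroup for little gain. Cluster extent is similarly unnecessary, because it shifts with the statistical threshold whereas the location of the maximum does not.

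Spatial error could matter if many peaks lay at a cavity edge. Registration and postoperative tissue shift typically involve millimetres, however, while frontal resections span centimetres, so most assignments should be unambiguous. Blinded tracing keeps outcome from influencing the close calls, and scanning before invasive procedures excludes artefacts from earlier electrodes or craniotomy. Peaks might also be spared because they lie near eloquent cortex, where surgery is more restricted. That would complicate a causal claim, but she is asking only about association.

Finally, the numbers favour keeping patients together. With about 40 per group, the standard error of a difference in proportions is roughly eleven percentage points, giving a good chance of detecting a difference of around thirty. A moderately uneven split costs little precision, although a nonsignificant result would not exclude a smaller effect.

She should form two groups, peak resected and peak spared, according to whether the strongest peak's coordinate falls inside the cavity, and cross them with Engel I versus Engel II to IV at two years. Fisher's exact test on that table, reported with the difference in poor-outcome proportions and its confidence interval, is sufficient. There is little doubt that this answers the question as posed.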